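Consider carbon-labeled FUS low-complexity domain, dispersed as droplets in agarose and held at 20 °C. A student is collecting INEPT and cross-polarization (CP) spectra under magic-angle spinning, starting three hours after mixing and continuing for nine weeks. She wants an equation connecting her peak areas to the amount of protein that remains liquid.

Start with N mobile molecules. Their magnetization relaxes through proton delays totaling tH, then carbon delays totaling tC, giving approximately:

INEPT area ∝ N × exp(−tH/T2H) × exp(−tC/T2C).

Therefore, measure both T2 values at each age and divide out the exponentials to track N.

Faster tumbling lengthens T2, narrowing lines and potentially outweighing a falling N. This probably explains why INEPT can rise in droplets containing solid. CP instead follows rigid protein, which can emerge within hours and plateau before INEPT does, so fit them separately. Because laboratories' findings vary, test this against your own relaxation data.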